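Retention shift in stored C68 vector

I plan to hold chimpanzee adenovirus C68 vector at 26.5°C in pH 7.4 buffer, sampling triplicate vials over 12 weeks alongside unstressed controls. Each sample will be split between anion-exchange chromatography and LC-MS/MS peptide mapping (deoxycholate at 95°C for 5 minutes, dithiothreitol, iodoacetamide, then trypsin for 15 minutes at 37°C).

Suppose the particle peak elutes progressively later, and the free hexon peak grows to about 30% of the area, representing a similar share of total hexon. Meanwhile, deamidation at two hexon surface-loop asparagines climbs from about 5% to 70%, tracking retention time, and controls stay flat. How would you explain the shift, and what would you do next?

Let's begin with charge. Deamidation converts neutral asparagine into negatively charged aspartate or isoaspartate. We have 720 hexon copies per capsid, so two sites rising by 65 percentage points would add roughly 900 negative charges per particle, on loops that can contact the resin. We would expect tighter binding and later elution.

But we digest the whole sample, so could the modification belong only to free hexon? Let's take the extreme case, in which the free 30% is completely deamidated. That supplies just 30 of the 70 percentage points. The other 40 must come from the 70% of hexon still in particles, making it at least about 57% deamidated. Pooling can therefore exaggerate the particle value somewhat, but it cannot account for the rise from 5%.

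Could we be creating the modification during preparation? Heating and digestion do promote deamidation, but both steps are brief, and identically treated controls stay near 5%. That leaves no plausible room for an artefact of 65 points that grows with storage time.

We should also ask whether hexon shedding or capsid rearrangement changes retention, since both could track time just as deamidation does. They might contribute, and correlation alone cannot exclude them. Still, a steadily moving particle peak fits gradual charge accumulation well, and even our lower bound puts about 750 extra charges on each capsid.

So we would explain the shift mainly by deamidation of the hexon surface loops making the particles more negative. Next we would collect the particle and free hexon peaks and map them separately to obtain the actual particle value. We would also measure particle integrity and potency over the same time course, because a charge shift does not itself establish lost activity. If those measurements relate consistently, retention time could serve as a convenient stability assay.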